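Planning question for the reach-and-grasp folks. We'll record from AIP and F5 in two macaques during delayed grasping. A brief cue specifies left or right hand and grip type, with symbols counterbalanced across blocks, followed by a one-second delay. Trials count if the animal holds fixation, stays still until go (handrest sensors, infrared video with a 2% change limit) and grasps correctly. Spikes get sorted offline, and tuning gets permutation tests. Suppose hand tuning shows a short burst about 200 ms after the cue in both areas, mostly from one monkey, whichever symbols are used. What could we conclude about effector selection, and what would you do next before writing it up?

A burst at 200 ms has the timing of a visual response, but its hand preference survives changes of symbol. That argues against tuning to the cue's appearance and suggests that it follows the cue's meaning. Fixation control makes overt gaze shifts an unlikely explanation, and grip can be separated from hand because both are instructed.

What else follows the meaning of "left" or "right"? A monkey might briefly tense the instructed arm, or brace with the other, as soon as it understands the cue. Handrest sensors can remain satisfied throughout, and an isometric contraction need not change the video at all, let alone by 2%. AIP and F5 both carry movement-related signals, and sensory feedback could reach them quickly. A habit of one animal would explain why the burst is brief, shared across areas and mostly confined to that monkey. So could a difference in planning strategy, which leaves this a risk rather than a diagnosis.

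Can the planned data separate the two? Subthreshold video changes could reveal a twitch, but their absence would not exclude muscle activity. Permutation tests establish that the tuning is reliable without identifying its source. The missing measurement is what the muscles are doing.

Even with quiet muscles, attention might shift briefly towards the instructed hand. For now, the result would support a transient signal related to the instructed side, mainly in one animal, and would not establish effector selection.

Before writing, I would record bilateral forearm and shoulder EMG alongside the spikes for a few sessions in both monkeys, aligned to the cue. If hand-specific muscle activity precedes or accompanies the burst and tracks it across trials of the same instruction, I would report the burst as possibly movement-related and rest no selection claim on it. If the burst persists while the muscles are quiet, with clear EMG during the actual reach, I would report it as an early instruction signal compatible with selection or lateralised attention, showing each monkey separately.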